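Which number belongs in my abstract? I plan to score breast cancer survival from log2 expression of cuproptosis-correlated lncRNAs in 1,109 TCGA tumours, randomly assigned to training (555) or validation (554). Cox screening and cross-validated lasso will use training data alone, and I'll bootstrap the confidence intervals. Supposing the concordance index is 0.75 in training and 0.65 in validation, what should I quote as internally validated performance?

The two figures measure different things. The training index of 0.75 comes from the patients whose outcomes selected the lncRNAs and set their coefficients, so it includes fitted noise. Cross-validating the lasso penalty does not remove that optimism, and neither does bootstrapping the finished score. The 0.65 comes from patients whose outcomes played no part in fitting, and a drop of 0.10 is unsurprising for this kind of model.

One possible concern is leakage between the halves. If the cuproptosis correlation filter used all tumours, validation expression values had a slight influence on the candidate list. That filter never sees survival, however, so it is very unlikely to inflate concordance appreciably. TCGA also contains a few patients with more than one tumour sample. Keeping one sample per patient before splitting is appropriate, although so few duplicates could hardly account for the distance between 0.65 and chance.

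Precision is the other concern, because it depends on deaths rather than tumours. The validation half probably contains roughly 70 to 80 deaths, suggesting a 95% interval of about 0.07 on either side. Another split could give a somewhat different value, but that calls for reporting the interval and gives no reason to prefer the training figure or an average of the two.

The number to quote is 0.65, with a confidence interval obtained by resampling validation patients while holding the formula fixed. Suitable wording is: "In internal validation using a randomly held-out TCGA set (n = 554), the concordance index was 0.65 (95% CI, lower to upper)." The 0.75 may appear if labelled as apparent training performance. The result represents modest discrimination, with external validation still requiring an independent cohort.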